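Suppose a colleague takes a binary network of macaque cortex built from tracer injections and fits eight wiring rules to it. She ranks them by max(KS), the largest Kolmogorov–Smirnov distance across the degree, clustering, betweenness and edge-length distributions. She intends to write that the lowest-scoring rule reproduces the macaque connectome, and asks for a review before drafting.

Ranking by max(KS) is customary, but it ignores which area holds which value. Well-scoring human models can misplace hubs and miss most long edges within a hemisphere, and models of primate tracer networks miss both too.

She should correlate model and real degrees area by area, then report real edges recovered and false edges generated in length bins suited to macaques. Her benchmarks should be a model using smoothed random features and, where available, agreement between animals. Her draft should say "matches the distributions", reserving "reproduces" for placement approaching that between animals.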